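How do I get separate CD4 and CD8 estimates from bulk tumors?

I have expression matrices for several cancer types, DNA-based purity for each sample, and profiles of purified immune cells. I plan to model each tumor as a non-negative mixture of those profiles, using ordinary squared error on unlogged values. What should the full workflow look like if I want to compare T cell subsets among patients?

A single fit can mislead you. CD4 and CD8 profiles look alike, and squaring the errors gives a few huge genes the power to move signal between them. One estimate rises as the other falls, which resembles biology. Work through each cancer type separately, paying most attention to steps 5 and 6.

1. Keep immune signature genes whose correlation with purity is -0.2 or lower, at P ≤ 0.05.
2. Batch-correct tumors and purified cells together. Take medians over ten or more samples per cell type, retaining just one of any types correlated at 0.9 or higher.
3. Discard signature genes in the top 1% of any reference.
4. For each tumor vector Y and reference matrix X, minimize ‖Y − Xf‖² with all coefficients f ≥ 0.
5. Compute Pearson's r between CD4 and CD8 across tumors. Suspect an artifact at r ≤ -0.3, since step 3 misses genes that are extreme only in tumors.
6. If flagged, list every tumor's most expressed remaining signature gene. Remove all listed genes from all tumors and from X, then refit. Repeat until r > -0.3 and carry those estimates forward.

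Publish the removed genes with the starting and final correlations. The final value comes from your stopping rule, so it is neither validation nor biology. Confirm that you lost few genes and kept discriminating markers. Merge the subsets only if the markers are exhausted or the anticorrelation won't lift.

Most cancer types probably won't be flagged. The cutoff is a rule of thumb, and better agreement with measured counts hasn't been shown, so compare with subset staining where possible. Leave an independently confirmed inverse relationship intact. Pruning also won't fix anticorrelation from forcing coefficients to sum to one, and robust or weighted fits may not need it.

Finally, compare coefficients only within one cell type and one cancer.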